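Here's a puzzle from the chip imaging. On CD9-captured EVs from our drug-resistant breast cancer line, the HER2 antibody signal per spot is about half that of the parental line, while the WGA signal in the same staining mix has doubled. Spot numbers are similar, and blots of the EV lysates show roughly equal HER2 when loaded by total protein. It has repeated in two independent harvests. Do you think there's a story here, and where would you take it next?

There may be, but first rule out WGA interfering with the antibody in the shared mix. HER2 is glycosylated, so extra bound WGA could obstruct the antibody or quench its dye, giving exactly this pattern.

Stain both lines with HER2 antibody alone, WGA alone, the mix, and antibody followed by WGA, matching each probe's concentration and incubation time. If HER2 evens out without WGA, the drop is an assay effect. In that case, stain separately unless adding the antibody first keeps both signals at their single-stain levels. The WGA increase would still be worth following if it holds with WGA alone.

If the gap persists, I'd test these:

- The CD9-positive EVs may carry less HER2, which a bulk blot can miss. Blot CD9 pulldowns and compare CD81 or CD63 capture. Use antibodies to both ends of HER2 to catch ectodomain loss.
- Glycans or mucins may mask the epitope, which is the more interesting story. Compare an antibody to a different extracellular epitope, and treat captured EVs with sialidase or the mucinase StcE alongside mock digests. Preferential recovery in the resistant line would support masking. MUC4 is worth blotting for, as it has been linked to HER2 masking and trastuzumab resistance.

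Check EV size and CD9 intensity as well, since larger vesicles would bind more WGA without altered glycosylation. If masking holds in a third harvest, with both lines off drug, test the cells too. That washout matters especially with trastuzumab, which can itself block some detection antibodies.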